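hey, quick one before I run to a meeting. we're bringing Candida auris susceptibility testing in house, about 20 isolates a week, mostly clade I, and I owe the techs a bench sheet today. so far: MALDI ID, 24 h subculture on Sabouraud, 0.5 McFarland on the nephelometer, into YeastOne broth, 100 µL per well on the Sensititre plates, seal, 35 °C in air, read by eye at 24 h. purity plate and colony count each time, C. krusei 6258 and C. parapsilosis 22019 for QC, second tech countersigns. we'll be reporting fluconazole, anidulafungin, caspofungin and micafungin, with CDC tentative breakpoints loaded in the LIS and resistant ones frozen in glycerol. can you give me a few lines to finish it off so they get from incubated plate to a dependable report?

Most of what could go wrong before reading is already covered. Purity plates and colony counts catch mixed cultures and inoculum errors, including those from clumping, and the two QC strains check panel performance. A 24 hour read is appropriate provided the growth control has turned red. Frequent fluconazole resistance is expected in clade I and should not by itself suggest a fault.

The weak point is caspofungin. Candida auris often shows paradoxical growth at higher concentrations of this drug, and its MICs are unreliable enough on YeastOne that isolates without FKS1 resistance mutations can reach the tentative breakpoint of 2 µg/mL. The LIS would then call them resistant, potentially steering clinicians away from first-line echinocandins. Passing QC would not expose this species-specific behaviour, and a second reader would see the same misleading colour. Anidulafungin and micafungin are less affected and are better guides to the class.

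The sheet could finish as follows: "Read only if the growth control is red, purity and colony count are acceptable, and QC is in range. If the growth control is not red, reincubate and read at 48 hours. Record the MIC as the lowest concentration showing substantially less colour change than the growth control, ignoring caspofungin regrowth above that point. Using CDC tentative breakpoints, flag resistance at or above 32 µg/mL for fluconazole and 4 µg/mL for anidulafungin or micafungin. Record caspofungin internally, but do not report it. If either reported echinocandin is resistant, notify the clinical team and refer the isolate for confirmation and FKS1 sequencing. Countersign, release with a note that breakpoints are tentative, and freeze resistant isolates."

Issue the sheet with that one change to the plan, suppressing caspofungin in the LIS and letting anidulafungin and micafungin represent the class. False caspofungin resistance is a likely recurring risk at twenty isolates a week, and the remaining workflow can be used with good confidence.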